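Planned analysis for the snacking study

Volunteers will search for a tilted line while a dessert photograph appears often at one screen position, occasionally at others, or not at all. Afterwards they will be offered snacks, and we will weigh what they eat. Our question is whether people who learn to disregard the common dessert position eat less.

The learning score (occasional-position minus common-position response time) may predict eating merely because people more drawn to desserts have more distraction to overcome. We will therefore report its correlation with intake both raw and controlling for capture (occasional-position minus no-photograph time, from different occasional-position trials).

We will also plot the score's two halves against each other, flag bivariate outliers by robust distance, and repeat reliability estimates and correlations without them, since a few volunteers can supply nearly all the consistency. A learning interpretation must withstand both analyses. Evidence for food images is limited, so these comparisons will show how much each matters.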